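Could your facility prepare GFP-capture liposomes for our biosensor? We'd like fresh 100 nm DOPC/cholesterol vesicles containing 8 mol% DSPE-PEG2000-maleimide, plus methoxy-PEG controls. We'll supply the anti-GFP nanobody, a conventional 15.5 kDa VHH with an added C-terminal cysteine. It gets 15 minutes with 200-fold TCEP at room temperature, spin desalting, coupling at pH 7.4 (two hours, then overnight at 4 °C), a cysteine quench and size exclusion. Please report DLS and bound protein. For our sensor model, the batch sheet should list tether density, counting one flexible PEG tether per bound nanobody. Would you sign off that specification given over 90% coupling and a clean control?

A bound-protein assay registers how much nanobody travels with the vesicles through size exclusion. The sensor model needs the number of PEG chains holding that protein. To equate them, attachment must be covalent, occur through maleimide, and happen exactly once per nanobody.

What would the proposed evidence establish? A clean methoxy-PEG control argues against adsorption and carryover of free protein. DLS would reveal substantial aggregation. Coupling above 90% shows that most molecules attached, but a nanobody held by three chains counts the same as one held by a single chain.

Is the added cysteine really the only available site? A conventional VHH also has two framework cysteines, normally joined in a buried disulfide. Burial protects that bond, and fifteen minutes is short, but 200-fold TCEP at room temperature could open it in some molecules. Desalting removes the reductant without ensuring that the bond closes again. Lysines are a lesser concern at pH 7.4, where maleimide strongly prefers thiols.

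Would exposed framework thiols then react? Once anchored by its tail, the nanobody spends the night against a surface carrying 8 mol% maleimide lipid. At that local concentration, even transient unfolding could be trapped by a second and third attachment, well before the quench. Those molecules would be more constrained and might bind GFP poorly, while yield, size and control all looked excellent. How often this happens is uncertain, but it bears directly on the number being certified.

I would therefore withhold the one-tether specification until a small pilot conjugate has been run on SDS-PAGE beside unconjugated nanobody. Each PEG-lipid adds about 3 kDa, so multiple attachments to a 15.5 kDa protein should give a resolvable ladder, even though PEG migrates anomalously. If there is essentially one shifted species, consistent with a single adduct, we will prepare the batch and list tether density as requested. If there is a ladder, we will use less TCEP and shorter, colder reduction and coupling, and sign off once the single adduct dominates.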